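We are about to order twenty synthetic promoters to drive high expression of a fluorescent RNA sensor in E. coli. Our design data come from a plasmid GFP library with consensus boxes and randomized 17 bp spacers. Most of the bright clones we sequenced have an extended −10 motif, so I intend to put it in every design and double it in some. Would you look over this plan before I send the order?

Hold the order until you know why that motif is common. It helps poor promoters, but beside consensus boxes extra copies can lower output, probably by hindering polymerase escape. If your strongest variants killed their hosts, you may be copying the feature that made the others weak enough to clone. Having an untranslated product is no guarantee of safety either, because transcription or the transcript may cause the damage.

First, remake the GFP library together with a 15 bp spacer library and one lacking both boxes. Keep DNA input and competent cells the same, and replicate each assembly. Calculate survival as library colonies over control colonies. Losing well over half is possible, although support for this comes from a single system.

Next, sequence several dozen colonies from each, regardless of brightness. Compare the motif's frequency with the boxless library and with chance, which is 1/4^k for k specified bases at one position.

If yield is depressed and the motif is enriched, fix single and double copies in otherwise random libraries. Compare their yield and fluorescence with the original before choosing your twenty designs.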